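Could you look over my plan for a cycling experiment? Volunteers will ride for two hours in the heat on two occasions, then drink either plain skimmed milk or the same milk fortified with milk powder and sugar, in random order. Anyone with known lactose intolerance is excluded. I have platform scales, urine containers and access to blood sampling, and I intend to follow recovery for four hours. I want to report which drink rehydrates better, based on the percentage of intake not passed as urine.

The most important change is to measure stool losses after each drink. Exercise may impair carbohydrate absorption, and whatever goes unabsorbed holds water in the bowel. Your exclusion rule will not prevent this. Your percentage would count that water as retained, probably favouring the fortified milk. As a matter of arithmetic, one extra 700 g loose stool among every five riders cancels about 120 ml of average urine savings.

1. Work out each drink's water as its mass minus its solids, and match this between visits, including food and other fluids. Note lactose content and carbohydrate per kilogram of body mass.

2. Collect stool separately from urine, weigh it and note its consistency. Alternatively, have riders empty their bladders, then weigh them before and after defecation.

3. Provide meals low in fermentable carbohydrate the day before. Take breath hydrogen and symptom scores at baseline and half-hourly for at least four hours. A rise above 10–20 ppm suggests malabsorption, even in someone who feels fine, but cannot tell you the volume lost. Effects may peak around hours three to four, so ask about diarrhoea after riders leave.

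4. Calculate retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses. Dry samples to find the fraction, or run the calculation from 0.75 to 0.90.

5. Compare each rider's two visits, entering zero stool when none was passed. Plot everyone, as a few bouts of diarrhoea can drive the mean.

6. Check against nude body mass, plasma osmolality and plasma volume, remembering that the scales also weigh fluid still in the gut.

If the winner depends on the water fraction you assume, report the comparison as unresolved. The evidence for this effect is thin, so apply no standard correction. The fortified milk may still win, and your own measurements will show whether it does.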